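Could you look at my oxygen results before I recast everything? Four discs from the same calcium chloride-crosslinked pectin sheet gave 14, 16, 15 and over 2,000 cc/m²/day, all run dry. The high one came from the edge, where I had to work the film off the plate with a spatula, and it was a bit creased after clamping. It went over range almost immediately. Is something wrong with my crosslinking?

Your crosslinking is very unlikely to be the problem, so don't recast. Three discs at 14 to 16 cc/m²/day agree well, and going over range almost immediately is typical of a leak. Even uncrosslinked pectin is a good oxygen barrier when dry, so poor crosslinking wouldn't explain a jump of over a hundredfold.

Most likely the spatula or the crease opened a crack or pinhole. Otherwise, the crease let gas past the seal. Hold the disc over a bright light, or lay it on white paper and dab on a little dye in ethanol, which will spot through any hole. If it is intact, suspect the seal, and clean and lightly regrease the sealing surface.

Then run one fresh disc from an undamaged area in that same cell. A result near 15 settles it, while another overrange reading calls for a foil blank to check the cell and O-ring. If discs keep creasing, mount them in adhesive foil masks and correct for the smaller area. Clamp them before drying them out, as dry pectin cracks easily.

You can report 15 ± 1 cc/m²/day (mean and standard deviation, n = 3) with the thickness and test conditions, noting that a fourth disc was excluded for handling damage. Next time, score inside the edge and peel from there.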